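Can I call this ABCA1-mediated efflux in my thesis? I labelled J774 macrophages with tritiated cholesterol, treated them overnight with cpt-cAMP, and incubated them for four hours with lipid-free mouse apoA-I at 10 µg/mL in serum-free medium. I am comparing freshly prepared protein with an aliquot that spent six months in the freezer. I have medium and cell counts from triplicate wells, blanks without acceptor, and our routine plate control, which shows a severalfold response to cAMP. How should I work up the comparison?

Yes, the usual reading is sound for your experiment.

That label becomes misleading when the acceptor is apoB-depleted mouse serum. Serum contains mature HDL, which collects cholesterol mainly by routes other than ABCA1. With ordinary mouse serum, you would expect ABCA1 to supply only about one percentage point of a 10-12% total, although that estimate has limited support.

Your wells, however, contain lipid-free apoA-I as their only acceptor. It depends on ABCA1 to take up cholesterol efficiently, and you have added no mature HDL to create a large background. The protein's mouse origin does not change this. Your plate control also shows that induction worked, so proceed as normal.

1. For each well, correct the counts for the fraction of medium or cell extract that you counted.
2. Calculate percent efflux as 100 × medium counts / (medium counts + cell counts). This allows for differences in how much label the wells took up.
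3. Subtract the mean percent efflux of the cAMP-treated blanks, which measures label released without an acceptor.
4. Average the triplicates for the fresh protein and for the stored protein, and give each standard deviation.
5. Subtract the fresh mean from the stored mean. The standard error of that comparison is sqrt(s1²/3 + s2²/3), where s1 and s2 are the two standard deviations.
6. Repeat with independent preparations before making a general claim about storage, since replicate wells describe only the precision of this assay.

In the thesis, describe the result as cholesterol efflux to apoA-I from cAMP-treated J774 cells, and interpret it as predominantly ABCA1-mediated. State the protein concentration and incubation time, and show the plate control. A reproducible fall after freezing would mean that the stored protein is a poorer ABCA1 acceptor at that concentration.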